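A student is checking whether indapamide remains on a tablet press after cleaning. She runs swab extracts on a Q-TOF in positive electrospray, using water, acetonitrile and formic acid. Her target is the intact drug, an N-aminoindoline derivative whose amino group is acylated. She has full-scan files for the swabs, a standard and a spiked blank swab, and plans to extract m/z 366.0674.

**1. When can the calculated [M+H]⁺ be a poor choice?**

Easily oxidised amines, such as free N-aminoindolines, can lose two hydrogens and appear mainly 2.0157 Da lower, outside a narrow extraction window.

**2. Does that apply to her target?**

It does not. The amino group in indapamide is acylated, and the drug is measured normally as the protonated molecule.

**3. How should she process the swabs?**

She should extract 366.0674 as planned, starting at ±0.003 Da, match the retention time to her standard, and check recovery with the spiked swab.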